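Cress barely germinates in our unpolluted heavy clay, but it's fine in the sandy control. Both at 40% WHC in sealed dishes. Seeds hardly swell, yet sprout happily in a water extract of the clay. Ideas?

Your seeds are most likely short of water. Clay holds water so tightly that 40% of WHC can be near or beyond wilting point, while sand at the same percentage gives it up easily. The lack of swelling points to this, and germination in the extract argues against a soluble toxicant.

The causes I'd consider, in order, are these:

- The clay is too dry. Try 40, 60, 70 and 80% WHC, with three dishes of 20 seeds each and the sand alongside. Mix in the water and leave it covered for 48 hours before sowing, since clay wets slowly. Use the lowest level that gives full germination.
- The seeds have poor contact with the soil. On hard crumbs they touch very little water. Sieve to 2 mm, level the surface and press them in gently without smearing the clay. Include pressed and unpressed seeds at 40 and 70% to separate contact from moisture.
- The WHC has been underestimated. Dry clay may not saturate in a short soak, so remeasure after soaking overnight, and check that your water additions are calculated on oven-dry mass.
- The clay is naturally saline. This is less likely, but a dilute extract could hide it. If wetter soil doesn't help, measure conductivity in a saturated paste extract. Above about 4 dS/m, I'd look for another reference soil.

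For the quickest check, drip water around the seeds in one failed dish until the soil just glistens. Cress should form its jelly coat within an hour or so and show roots in a day or two at 20 °C. If it does, you have your answer.

For future comparisons, set moisture separately for each soil, aiming for moist and crumbly with no standing water, since waterlogged clay also suppresses germination. If you can get retention curves, matching soils at about minus 10 to minus 30 kPa is better still. Judge any contaminated clay against this clean clay, and keep the sand as a check on the seeds.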